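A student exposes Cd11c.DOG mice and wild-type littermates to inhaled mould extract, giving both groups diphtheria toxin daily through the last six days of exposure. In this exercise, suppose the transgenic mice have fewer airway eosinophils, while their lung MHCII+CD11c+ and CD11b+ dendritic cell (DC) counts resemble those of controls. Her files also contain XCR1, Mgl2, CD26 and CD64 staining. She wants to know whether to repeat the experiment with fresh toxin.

**Do these totals show that the toxin failed?**

No. During repeated dosing in inflamed lung, CD64+ inflammatory DCs can outnumber their control counterparts enough to hide conventional DC losses in both gates.

**What should she measure?**

She should count XCR1+ cDC1s and CD26-high Mgl2+ cDC2s separately from CD26-low CD64+ DCs, calculating 1 − (mean transgenic count / mean control count) for each.

**Which outcome would make fresh toxin unnecessary?**

Clear losses of both conventional subsets would establish depletion. A matching inflammatory gain would explain the totals, but needs confirming because evidence for it is narrow.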